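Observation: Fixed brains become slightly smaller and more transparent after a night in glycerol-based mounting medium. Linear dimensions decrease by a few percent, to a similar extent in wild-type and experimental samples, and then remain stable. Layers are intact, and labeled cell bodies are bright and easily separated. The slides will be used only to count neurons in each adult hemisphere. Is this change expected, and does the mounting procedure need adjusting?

Yes, this is expected, and the procedure doesn't need adjusting. Glycerol draws some water out of fixed tissue, causing slight shrinkage, and raises its refractive index, which reduces scattering and makes it more transparent. The size stabilizes once the medium has equilibrated through the brain.

Shrinking by a few percent doesn't change the number of neurons in a hemisphere. Your layers are intact, the cell bodies are easy to separate and both groups behave alike, so you can count these slides as they are, with no correction factor. Shrinkage would matter only if you later reported absolute sizes, distances or cells per unit volume.

Keep giving every batch the same overnight equilibration so the tissue has settled before imaging. Then take stacks through the full depth of the labeled population, with steps small enough to catch each cell body in at least two or three planes, and count blind to genotype. Sealed slides keep well stored flat and in the dark at 4°C.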